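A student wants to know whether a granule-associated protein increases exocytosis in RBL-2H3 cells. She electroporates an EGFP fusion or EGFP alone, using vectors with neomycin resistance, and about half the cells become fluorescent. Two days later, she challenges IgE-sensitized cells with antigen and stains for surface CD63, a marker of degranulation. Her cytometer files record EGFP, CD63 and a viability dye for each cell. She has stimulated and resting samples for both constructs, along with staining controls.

**Question 1. When would having only half the cells transfected hide an effect, and does that apply here?**

It does so when the measurement pools all cells, as β-hexosaminidase activity in a well does. Untransfected cells add their ordinary secretion, and about half the difference disappears. For such an assay, exposing resistance-plasmid transfections and their controls to 0.6 mg/ml G418 between 24 and 48 hours can raise the expressing share to around nine in ten. This student, however, has EGFP and CD63 values for each cell. She can identify the transfectants directly, so their untransfected neighbours never enter the average. She should proceed with ordinary gating.

**Question 2. How should she analyse the files?**

She should first apply compensation from single-colour controls, then exclude debris, doublets and dead cells. Next, she should set the EGFP boundary against nonfluorescent control cells and keep the positive events in both groups. Within that gate, she should use resting samples to define a CD63 threshold and apply it consistently. For each construct, the response is the percentage of CD63-positive cells after antigen minus the percentage at rest. She should also report resting values and median CD63 intensity, since the protein might alter the baseline or the amount of exocytosis per cell. Finally, she should compare the fusion with EGFP alone across independent electroporations, treating each electroporation as one replicate.

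**Question 3. If the gated responses are similar, should she repeat the work with G418?**

No, because the drug would mainly remove cells that her gate already excludes, while adding another treatment. She should make the usual checks that antigen activated the controls, that the fusion is intact, and that the assay can register an increase. If those hold, she can report no detectable enhancement of CD63 exposure under these conditions, with a confidence interval showing how large an effect remains plausible.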